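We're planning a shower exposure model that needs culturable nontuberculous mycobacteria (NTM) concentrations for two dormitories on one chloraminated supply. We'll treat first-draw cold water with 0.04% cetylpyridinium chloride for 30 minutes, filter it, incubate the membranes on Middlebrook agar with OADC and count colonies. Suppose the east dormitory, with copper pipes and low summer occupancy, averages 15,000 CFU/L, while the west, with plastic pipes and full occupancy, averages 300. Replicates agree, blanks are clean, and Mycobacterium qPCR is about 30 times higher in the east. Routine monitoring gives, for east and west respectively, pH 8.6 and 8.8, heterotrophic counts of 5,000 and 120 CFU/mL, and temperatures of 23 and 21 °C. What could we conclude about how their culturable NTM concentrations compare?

Your plates differ fiftyfold, and the qPCR points the same way at about thirtyfold. Low occupancy makes that plausible, because stagnation lets chloramine decay and biofilm organisms accumulate. Agreeing replicates and clean blanks argue against chance and laboratory contamination, while the small pH and temperature differences are unlikely to distort recovery that much.

What you count, though, is anything that survives cetylpyridinium chloride and grows on Middlebrook agar. The treatment favours mycobacteria without eliminating everything else, and the medium supports many other organisms. Spore formers and tolerant plumbing bacteria such as Methylobacterium could contribute colonies, and neither blanks nor replicates would reveal that.

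The heterotrophic counts show how little survival it would take. In matching units, they are 5 million CFU/L in the east and 120,000 in the west, a ratio of about 42. Your colony counts are just 0.3 and 0.25 percent of those totals. Roughly the same tiny surviving fraction of background bacteria in both buildings could therefore reproduce both results, including the difference between them.

The qPCR does not settle this. It supports more mycobacterial DNA in the east, but includes dead and nonculturable cells, which may be common in chloraminated water, and it does not identify what grew. A thirtyfold difference is also about what you would expect if the east simply held more bacteria of every kind. The treatment will probably kill some NTM too, but that limits recovery and cannot tell you whether the remaining colonies are mycobacteria.

I would conclude that the east has about fifty times more treatment-surviving colonies, with the culturable NTM ratio still undetermined. Before using the counts in your model, acid-fast stain a random sample of each colony type from both buildings, confirm the positives with a Mycobacterium-specific PCR, and scale each type's count by its confirmed fraction. I think the east will probably remain higher, but I have little confidence in either concentration, or the fiftyfold ratio, as an NTM value until those colonies are identified.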